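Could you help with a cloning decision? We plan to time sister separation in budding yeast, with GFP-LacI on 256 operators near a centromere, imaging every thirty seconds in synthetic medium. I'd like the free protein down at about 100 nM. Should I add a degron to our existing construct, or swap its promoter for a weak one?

One of your options works by destroying a protein that you need to stay bound. Unless destruction spares the bound copies, it opens another exit from each site, and slow dissociators suffer most.

Here that would strip LacI from your array. Expect the degron to give spots something like fifteenfold fainter at the same background, so you could miss the moment of separation. Turnover is probably responsible, though the tag itself may interfere too.

Swap the promoter and keep the protein stable, since the same 100 nM can give very different occupancy once degradation adds to the off-rate. Don't count on longer exposures, which collect more background as well. Image several expression levels at fixed settings, find where the spots stop brightening as background rises, and take the lowest level near that point.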